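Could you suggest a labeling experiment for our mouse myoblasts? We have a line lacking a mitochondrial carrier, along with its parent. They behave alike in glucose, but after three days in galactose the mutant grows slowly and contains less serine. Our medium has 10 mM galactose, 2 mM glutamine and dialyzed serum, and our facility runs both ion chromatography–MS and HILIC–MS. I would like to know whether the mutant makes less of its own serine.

The usual approach is to label something the cells already eat, but glutamine delivers little carbon to 3-phosphoglycerate (3-PG), and galactose enters glycolysis slowly. You would probably be comparing faint signals.

Use a brief glucose pulse instead. A defect built over days can outlast minutes of glucose exposure.

After three days in unlabeled galactose, add a small volume of concentrated [U-¹³C₆]glucose directly to the wells. Leave the medium in place, because exchanging it disturbs the cells. Pilot the lowest dose that labels 3-PG well. Quench separate triplicate wells at 10 and 30 minutes, with cell numbers matched between lines.

Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3. If 3-PG labels strongly and similarly in both lines, lower phosphoserine and serine labeling in the mutant indicates a downstream block.

This compares routing of new glucose, without giving absolute flux on galactose. The method has had limited testing, so check unpulsed mutant cultures for accumulated 3-PG and depleted products.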